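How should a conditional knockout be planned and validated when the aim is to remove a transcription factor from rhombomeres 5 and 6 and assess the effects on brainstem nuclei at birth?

Use an early-acting Cre driver that covers all of r5 and r6, and demonstrate loss of the protein before interpreting any anatomy.

1. Choose MafB-Cre. The nominally r5/r6 transgene TgHoxa3-Cre misses caudal r6, so it can spare whole populations and hide a phenotype, while Hoxa3 knock-in drivers extend further caudally. MafB-Cre also acts elsewhere, including microglia and some differentiated neurons, so check your nuclei for late Cre expression. Egr2-Cre helps isolate r5 if r3 deletion is acceptable.
2. Pick a floxed allele that removes the DNA-binding domain or causes an early frameshift.
3. Cross Cre-positive flox/+ males to flox/flox females carrying Ai14, giving one quarter mutants. Keep Cre-positive heterozygotes and Cre-negative littermates as controls, and genotype for the deleted allele to catch germline recombination.
4. Verify reporter boundaries at E9.5 to E10.5 against Egr2 in r5 and Hoxb1 in r4. The caudal edge may vary with reporter and background, so confirm that labeling extends a full segment beyond r5.
5. Confirm loss when the factor normally acts, using an antibody or a probe within the deleted exon. Include caudal r6, since efficient deletion in r5 cannot reveal a gap there. If deletion is late or mosaic, switch to flox/null.
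6. Collect at E18.5 as well as P0, because pups with breathing defects die and are quickly eaten. Fix overnight in 4% PFA and cut serial 20 µm sections.
7. Count blind, starting with five or six animals per genotype from at least three litters. Use Islet1 and Phox2b for motor nuclei, and examine the abducens, superior olivary, vestibular and retrotrapezoid populations, plus neurons beside the nucleus ambiguus.

Facial motor neurons originate in r4 and migrate through r5 into r6, so their displacement may be indirect. If a nucleus is missing, follow reporter-positive cells and cleaved caspase-3 at E12.5 to E14.5 to distinguish death, misrouting and changed fate.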